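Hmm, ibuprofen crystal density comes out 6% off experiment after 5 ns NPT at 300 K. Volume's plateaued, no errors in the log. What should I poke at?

Check the temperature of your experimental reference first. Racemic ibuprofen is about 1.11 to 1.12 g/cm³ at room temperature but roughly 1.18 near 100 K, so if you're low against a cryogenic structure, thermal expansion could explain most of the gap. Confirm that you're comparing the same form, too, since the racemate and S-ibuprofen pack differently.

Next, compare individual cell lengths and angles with the CIF. The crystal is monoclinic, so use fully anisotropic pressure coupling with the angles free. Identical percentage changes on all three axes give away isotropic coupling. General swelling suggests a short cutoff or missing dispersion correction, which can cost a few percent, so match your force field's conventions (typically 1.0 to 1.2 nm with tail corrections for GAFF or OPLS, plus PME).

If one axis or the monoclinic angle takes most of the error, suspect the parameters. Overlay the average structure on the experimental one and check that the acid dimers and side-chain torsions survive. A 1 ns run at the CIF's temperature makes a clean test, and agreement within about 3% is normal for a general force field.

If you're still 6% off there, try GAFF2 with RESP charges or CGenFF before refitting any torsions. With the volume flat, running longer is unlikely to help.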